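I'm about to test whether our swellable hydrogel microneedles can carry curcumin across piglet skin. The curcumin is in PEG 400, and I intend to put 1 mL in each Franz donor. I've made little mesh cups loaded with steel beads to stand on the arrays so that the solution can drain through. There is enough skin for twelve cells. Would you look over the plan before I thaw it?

Replace the cups with grids that are clamped into the cells. Free-standing cups can allow an array to rise before tissue water has swollen it. PEG 400 will hardly swell it at all, so you could get zeros that have nothing to do with curcumin.

Ask your workshop for stiff steel discs about 28 mm wide and 0.5 mm thick, with roughly 60 mm² of central openings, plus 0.5 mm spacer rings to provide swelling room. Those sizes rest on sparse evidence, so rehearse with your arrays before committing the skin.

Mount the skin under a ring, rest it on dental wax and push the array in for half a minute. Add the disc, then the donor, and clamp the stack onto the receiver. Now dose and seal.

Reserve some cells for skin without needles, add receiver co-solvent according to curcumin's measured solubility, and start sampling by 15 minutes. When you open each cell, the needles should be plump and still seated, and methylene blue should mark every hole.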